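Gel selection is meant to recover self-cleaving DNA by collecting strands that have become shorter. With salt present, however, some uncut guanine-rich strands fold compactly and reach the same place. The band can grow over successive rounds without any catalysis.

Raman monitoring of a precipitating drug has a similar weakness. One band can stay at the position typical of amorphous material while the drug crystallises into a form that shares it. In both cases, following a single signal over time says little about what is producing it.

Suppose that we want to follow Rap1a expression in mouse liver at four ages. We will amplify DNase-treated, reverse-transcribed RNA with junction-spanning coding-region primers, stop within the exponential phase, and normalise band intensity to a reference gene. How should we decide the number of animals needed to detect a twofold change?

Any such calculation assumes that the band measures one thing. If several species coincide there, replication merely measures their sum more precisely. The hidden contributors here, like the folded strands or the second crystal, are products of retrocopies, spliced mRNAs reinserted into the genome. Mouse Rap1a has two. They would raise apparent expression and could mask or mimic a change, although their abundance at each age is unknown.

Settle identity before animal numbers. Transcribed retrocopies preserve primer sites and exon junctions, yielding full-sized bands even from true knockouts with clean no-RT controls. Search the genome with the spliced mRNA, align the copies including untranslated regions, and redesign the primers with their 3′ ends on differences. Sequence several cloned products, which should all be parental, and test knockout RNA if available. Then base the sample size on pilot variation measured with the validated primers.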